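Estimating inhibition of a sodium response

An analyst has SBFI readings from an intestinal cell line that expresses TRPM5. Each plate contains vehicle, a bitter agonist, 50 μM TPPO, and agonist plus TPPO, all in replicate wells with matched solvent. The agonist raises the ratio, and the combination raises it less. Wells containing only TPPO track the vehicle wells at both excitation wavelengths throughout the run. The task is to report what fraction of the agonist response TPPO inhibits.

A blocker comparison misleads when the blocker changes the reading by itself. This happens in HGT-1 cells, where 500 μM TPPO raises the SBFI signal about as much as 3 mM caffeine and the two together give roughly double, although TRPM5 knockdown removes most of the caffeine response. Nicotine's lowering of resting sodium and 9-phenanthrol's spectral overlap cause related trouble. Under those conditions, knockdown has to be the main test.

Here, the wells given only TPPO follow vehicle at both wavelengths. At this dose in these cells, the compound shifts neither the baseline nor the optical signal, so the ordinary comparison is appropriate.

1. Subtract background at each excitation wavelength, and divide the 340 nm intensity by the 380 nm intensity to obtain R for each well.
2. Use the same time point for all conditions, such as 30 minutes, and average the replicate wells within each experiment.
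3. Calculate the uninhibited response as R(agonist) − R(vehicle).
4. Calculate the response with blocker as R(combination) − R(TPPO). Because the two baselines agree, subtracting vehicle would give essentially the same value.
5. Divide the result of step 4 by that of step 3, and subtract the quotient from one. This is the fractional inhibition, with zero meaning no effect and one meaning complete suppression.
6. Repeat the calculation for each independent experiment, and report the mean with a confidence interval. Count experiments as the replicates, since wells on one plate share a cell preparation.
7. State the cell line, both compound concentrations and the time point, and plot all four conditions so that readers can see the baseline.

The analyst can report this value as the fraction of the response inhibited by 50 μM TPPO. A reproducible reduction is consistent with a contribution from TRPM5, and the existing plates answer the question without further correction or redesign.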